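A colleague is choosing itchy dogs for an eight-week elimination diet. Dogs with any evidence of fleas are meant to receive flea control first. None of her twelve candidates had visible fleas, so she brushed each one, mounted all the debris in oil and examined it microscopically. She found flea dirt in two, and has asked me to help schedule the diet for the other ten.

Rebrush those ten dogs and add a wet-paper test before scheduling anything. Slides often miss traces that show clearly as blood stains, and overlooked fleas could make the diet appear to fail. Halve the fresh, dry debris, excluding hair and bloody crusts. Scatter half on white blotting paper, add three drops of water, dry for ten minutes, tap off the debris and look for reddish halos. Examine the rest microscopically in liquid paraffin. Either positive means flea control first, although a paper-only positive warrants checking for bleeding skin.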